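A structural biologist naturally assumes that peptides without an X-ray scattering peak at 4.8 Å have no β-sheets. Yet some sheet-rich fibrils lack that peak, possibly because they pack obliquely, and infrared spectroscopy is needed to reveal their structure.

Plankton ecologists likewise count the symbiont Richelia by its orange glow. In certain diatom blooms it glows red, for unknown reasons, and occupied hosts look empty on filters. The mechanisms differ, but both searches demand a signature that the target can lack.

**Exercise.**

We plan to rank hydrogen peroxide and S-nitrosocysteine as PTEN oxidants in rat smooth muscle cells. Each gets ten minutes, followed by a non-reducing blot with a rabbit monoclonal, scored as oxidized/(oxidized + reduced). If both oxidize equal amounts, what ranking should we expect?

**Solution.** One detector must recognise the products of two chemistries, and any product it misses will count as absent. The antibody's binding site corresponds to the peak or the glow, so peroxide may win falsely.

With at least one monoclonal, S-nitrosocysteine makes reduced PTEN fade without a matching oxidized band, probably by masking that site, and the ratio underestimates oxidation. Rank the oxidants by loss of the reduced band, normalized to total protein and compared with untreated cells. Split each lysate and incubate for 30 minutes with vehicle, 20 mM dithiothreitol (DTT) or 20 mM ascorbate. Recovery with DTT but not ascorbate supports a hidden disulfide.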